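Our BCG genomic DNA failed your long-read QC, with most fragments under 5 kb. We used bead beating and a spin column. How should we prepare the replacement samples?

Switch to gentle enzymatic lysis followed by CTAB and chloroform extraction. Bead beating is the likeliest cause of the short fragments, and spin columns add further shearing.

Harvest 30 to 50 mL of culture at an OD600 of 0.6 to 1.0, since old cultures contain more degraded DNA. Adding 1% glycine for the last 24 hours helps weaken the wall. If your local rules require heat inactivation, use your validated conditions and avoid boiling. Wash the cells, divide them into pellets of about 100 mg, and resuspend each in 450 µL of TE. Incubate overnight at 37°C with 2 mg/mL lysozyme and 100 µg/mL RNase A, then add SDS to 1% and proteinase K to 0.2 mg/mL for one to two hours at 55°C.

Mix in 100 µL of 5 M NaCl, then 80 µL of warm 10% CTAB in 0.7 M NaCl, and hold at 65°C for 10 minutes to bind polysaccharides. Extract twice with 24:1 chloroform:isoamyl alcohol by slow inversion. Precipitate with 0.6 volumes of isopropanol, spool the DNA if possible, and wash in 70% ethanol. Dry it only briefly and let it dissolve overnight at 4°C in 10 mM Tris, pH 8. Use wide-bore tips and avoid vortexing or freezing and thawing.

Typical targets are 3 to 5 µg by Qubit, an A260/280 near 1.8, an A260/230 of 2.0 to 2.2, and most DNA above 30 kb. Try one sample first and check it beside the failed prep on a genomic TapeStation or pulsed-field gel, keeping spare pellets frozen so you need not regrow the BCG.

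If the yield is poor, grind a pellet under liquid nitrogen with suitable containment before the enzyme steps. If purity is the problem, use a gravity-flow column such as a Qiagen Genomic-tip. A small remaining tail of short fragments can be removed with a short-read eliminator kit.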